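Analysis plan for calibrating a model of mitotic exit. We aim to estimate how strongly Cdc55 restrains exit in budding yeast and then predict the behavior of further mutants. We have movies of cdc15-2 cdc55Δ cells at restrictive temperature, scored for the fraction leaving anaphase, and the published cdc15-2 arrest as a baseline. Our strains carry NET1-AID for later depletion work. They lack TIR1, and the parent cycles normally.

An exit fraction reflects every alteration in a strain, including an uninduced degron. Such a tag can reduce its protein around tenfold without TIR1, barely disturbing normal cells while strongly relieving a mutant's defect. Its effect therefore differs by genotype even when all strains have it. Net1 inhibits Cdc14, so a Net1 shortage could promote exit, and fitting against the published baseline would load that effect onto the Cdc55 parameter and every prediction using it.

1. We will first film tagged cdc15-2 and untagged cdc15-2 cdc55Δ. Fitting waits for these two controls.
2. We will quantify tagged and native Net1 at matched cell-cycle stages and temperature, without auxin. The antibody must recognize Net1 itself so that both forms are visible.
3. We will extend filming to wild type, both single mutants and the double mutant in each background, making eight strains.
4. For each background, we will compute D = exit fraction of the double mutant minus exit fraction of cdc15-2, with uncertainty taken from independent cultures.
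5. A clearly positive untagged D will be credited to CDC55 deletion and used for calibration. Increased exit in tagged versus untagged cdc15-2 will identify the tag as a suppressor. Exit requiring both changes will be modeled jointly, using the measured Net1 level.
6. If the tag matters, we will restore normal Net1 expression, which should reverse its effect if dosage is the cause.
7. An untagged D near zero will not by itself remove Cdc55 from the model. Its other targets might obstruct exit separately, so we would retest with any suspected route disabled.

The tenfold figure derives from one other protein and may not apply to Net1. If abundance and mutant behavior agree between backgrounds, we will fit the existing movies in the ordinary way.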